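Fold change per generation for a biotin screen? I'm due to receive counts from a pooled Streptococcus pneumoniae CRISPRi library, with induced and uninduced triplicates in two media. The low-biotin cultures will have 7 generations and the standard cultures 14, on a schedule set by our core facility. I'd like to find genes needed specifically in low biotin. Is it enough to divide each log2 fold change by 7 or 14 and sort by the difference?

Accepted answer: Make one scatterplot before you divide. Fold changes from 7- and 14-generation conditions don't scale linearly in a pooled pneumococcal CRISPRi library, and the leftovers can look just like biotin-specific hits.

Put each guide's 7-generation value on the horizontal axis and its 14-generation value on the vertical, and flag guides with hardly any reads.

- If you get a straight line with slope around two, divide away.
- If only flagged guides bend off, call their values bounds and scale everything else.
- If neither applies, request one medium harvested at both lengths with identical handling.

If that control removes the mismatch, suspect medium or handling and don't normalize it out. If the mismatch remains, rerun with equal generations or try cyclic LOESS, available in limma, which aligns samples along smooth curves. It's workable, though not shown to beat other options, and it can wipe out real global differences because it assumes most guides behave alike.

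Ask the core for equal generations next time, and confirm any LOESS-dependent hit with an individual mutant.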